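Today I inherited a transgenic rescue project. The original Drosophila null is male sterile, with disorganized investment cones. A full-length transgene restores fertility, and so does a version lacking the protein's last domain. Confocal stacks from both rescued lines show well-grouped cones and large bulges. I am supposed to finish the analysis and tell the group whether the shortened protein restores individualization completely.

Claiming complete rescue means calling this line normal, and these data cannot support that. Successful cysts could be supplying all the sperm while cones pass through others without finishing the job. Even failure in half the cysts could go unseen. There is little evidence on how often that occurs, so I need to inspect our own flies.

1. I will treat the confocal work as a screen and mark both rescues unresolved. Before collecting more data, I will write down how large a difference from controls I would accept.

2. I will prepare testis cross-sections for transmission electron microscopy from both rescues and matched wild-type males, all two to four days old.

3. I will stage before scoring, since shared cytoplasm is normal early on. I want central cysts with differentiated mitochondrial derivatives and an electron-dense major derivative. Darkening starts before individualization, so the controls must tell me how many unfinished cysts I am admitting.

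4. I will score enclosure. Each of the 64 spermatids needs its own membrane around one axoneme and its derivatives. Several axonemes in common cytoplasm mean failure, often with swollen minor derivatives.

5. I will score clearance in a separate column, because enclosed spermatids can keep large cytoplasmic fingers. Active effector caspase staining that lingers behind the bulge would support failed clearance, provided the line stains at all.

6. I will count each cyst once and report defective fractions per male. Two or three testes can expose a gross defect, but excluding a small one takes more. Zero failures in n independent cysts puts the 95% upper bound near 3/n, so 30 clean cysts still allow 10%, and clustering makes that optimistic.

7. I will check mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, any failure could be secondary.

I will report complete rescue only if both scores fall within my margin. Until then, the domain's requirement stays open.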